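**Transition widths under fast spinning**

A vaccine researcher would naturally trust stored rabbit antibodies as a comparator, provided that old and new samples are assayed together. But identically vaccinated cohorts can differ in antibody potency, for unknown reasons, and repeated assays of one cohort never show this. Precision within one source says little about what another source would give.

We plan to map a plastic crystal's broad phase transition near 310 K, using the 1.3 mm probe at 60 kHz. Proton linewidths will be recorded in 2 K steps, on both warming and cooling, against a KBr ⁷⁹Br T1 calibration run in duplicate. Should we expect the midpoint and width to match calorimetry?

Duplicate calibrations resemble repeated assays of one cohort, since both preserve their source's bias. Here the source is a method, so a fresh batch of KBr would not be enough.

Near room temperature, the T1 and shift thermometers of KBr can differ by about 10 K, and T1 can stretch a span by half while following the set-point steps. A transition 8 K wide could appear 12 K wide and displaced, suggesting disorder that isn't there. This is unexplained, and not every lab sees it, so check before comparing with calorimetry.

1. Choose at least three set points across the transition, at the experimental spinning rate and flows.
2. Record T1 and the bromine shift. Convert the shift at −0.025 ppm/K, anchoring it at a known temperature under slow spinning and correcting for field drift.
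3. Run sealed neat methanol, staying below 330 K.
4. Compare offsets and spans separately. Use methanol if a second method confirms its span within 1–2 K, and never average in an outlier.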